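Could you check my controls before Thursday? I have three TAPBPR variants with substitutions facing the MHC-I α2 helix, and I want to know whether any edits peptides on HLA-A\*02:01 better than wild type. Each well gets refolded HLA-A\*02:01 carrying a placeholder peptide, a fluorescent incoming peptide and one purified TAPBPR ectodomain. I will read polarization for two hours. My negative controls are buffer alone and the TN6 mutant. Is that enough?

Keep TN6 as your negative control and run the plate as designed. TN6 becomes misleading when it is overexpressed with its native transmembrane domain and tail in tapasin-knockout cells. There it still restores surface HLA-A\*02:01, probably by chaperoning nascent molecules, and a surface-reaching anchor is needed to expose its defect. Your wells contain MHC-I that has already folded, which is precisely the form TN6 fails to bind.

1. Check that the buffer wells show little spontaneous loading. If they load quickly, choose a somewhat more stable placeholder.
2. Titrate wild type, TN6 and the three variants over the same concentrations, holding MHC-I and fluorescent peptide constant.
3. Fit a single exponential to each rising trace to obtain an apparent rate.
4. Plot that rate against TAPBPR concentration, and divide each variant's slope by the wild-type slope.

TN6 should stay close to buffer alone. A slope ratio reproducibly above one means that the variant catalyzes exchange more efficiently on this complex, and you can report it that way.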